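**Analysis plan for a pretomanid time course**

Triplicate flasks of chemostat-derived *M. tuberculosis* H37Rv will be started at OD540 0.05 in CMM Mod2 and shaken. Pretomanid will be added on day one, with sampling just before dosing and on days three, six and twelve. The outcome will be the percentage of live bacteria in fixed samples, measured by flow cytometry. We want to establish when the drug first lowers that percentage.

Stain with calcein violet-AM and Sytox green before fixing, and expect the predose samples to read about 90–95% calcein-only. Young cultures give that value under these conditions, so attributing a much lower one to the cell envelope or fixation would understate the baseline. Such a reading will trigger a review of gates, culture age, dye freshness and clumping before dosing proceeds.

We will acquire 10,000 events per sample, gated on scatter, with single-stained controls alongside. The calcein cutoff will come from unstained bacteria. Stained young untreated bacteria will define the live region's Sytox limit, and stained heat-killed bacteria the dead region. These gates will apply throughout.

Untreated cultures lose calcein-only cells after about four days, mainly to the double-positive population, so change from predose would overstate the drug's effect on days six and twelve. Each harvest will therefore include untreated flasks of equal age. Claims about culturability will rest on colony counts, since calcein can persist in cells that form no colonies.

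We will report onset as the first sampling day on which the treated calcein-only fraction is significantly below its age-matched control.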